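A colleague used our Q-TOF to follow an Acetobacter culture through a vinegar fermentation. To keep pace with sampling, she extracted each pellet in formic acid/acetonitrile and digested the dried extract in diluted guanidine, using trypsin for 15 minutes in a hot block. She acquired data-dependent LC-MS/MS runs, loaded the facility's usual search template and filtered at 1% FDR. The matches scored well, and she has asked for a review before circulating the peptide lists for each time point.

Repeat the search with five missed cleavages allowed, and settle the final limit from the raw data before sharing the lists. A short, heated digestion in guanidine can leave most peptides with several sites intact, whichever analyser measures them afterwards. A template that stops at two never considers those candidates. Good scores show that the reported matches are credible, but they say nothing about what was left out, which could be more than half of the attainable list.

Begin with the complete precursor table, retaining spectra that received no match. Turn each entry into a neutral mass using M = z × (m/z − 1.0073), and plot the distribution. After complete digestion, only a small minority should exceed 3,000 Da. A substantial heavy population signals partial cleavage, even when the typical charge is only about 3+.

Then lift the peptide mass cap to roughly 6,000 Da and extend the permitted lengths and charges to fit the ions observed. Take an early, a middle and a late sample, and run each with two, three, four and five missed cleavages. Leave the FDR and all remaining parameters alone. Plot peptide count against the limit, adding higher limits if the curve has not flattened. Adopt the lowest value close to the top for the whole time course, so that the samples remain comparable.

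Audit what was gained. The new sequences should really hold more uncut sites, and their scores should be well separated from those of decoys. Check the isotope spacing of several heavy ions by eye, as automatic charge calls become less dependable with size.

A two- to threefold increase in peptides is a reasonable expectation, though proteins may increase less. Support for that figure is slim and does not cover this exact setup, which is why her own comparison matters. A big increase would also justify developing a more complete digestion before the next fermentation.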